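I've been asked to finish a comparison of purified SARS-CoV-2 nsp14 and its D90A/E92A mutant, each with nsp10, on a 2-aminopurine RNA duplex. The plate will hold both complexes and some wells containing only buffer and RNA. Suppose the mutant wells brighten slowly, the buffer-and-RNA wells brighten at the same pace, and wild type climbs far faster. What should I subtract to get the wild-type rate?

My first thought is to call the slow rise background. When would that be wrong? This mutant has given a slow, nsp10-dependent signal on such RNA in one preparation at least, although other labs detect nothing by FRET or gels. So I have to judge our batch against an enzyme-free baseline. If it outran that baseline, I would assay each subunit alone and, if both were needed, test fresh protein for wild-type carryover.

But in the case I'm imagining, wells with no protein climb just as fast. Neither the mutant nor anything purified with it can cause a rise in wells it never entered, and there is no excess signal left to explain. The source lies in something the wells share, possibly RNase in a reagent or drift in the reader.

Ordinary housekeeping will do. I'll let the plate reach temperature, then swap in fresh water, buffer and RNA one at a time to find the source. I'll treat the rise as background, rerun once the blank is flat, and subtract that blank from wild type.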